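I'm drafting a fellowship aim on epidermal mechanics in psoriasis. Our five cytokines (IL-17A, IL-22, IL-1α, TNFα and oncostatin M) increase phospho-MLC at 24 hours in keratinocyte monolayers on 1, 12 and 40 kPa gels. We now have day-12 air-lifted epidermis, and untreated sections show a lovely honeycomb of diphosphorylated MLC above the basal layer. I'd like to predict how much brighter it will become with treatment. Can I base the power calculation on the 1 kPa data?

That honeycomb sits at the borders of differentiating cells, and your cytokines both weaken those junctions and impair differentiation. Predict that it will dim and fragment by 24 hours. Cells on a 1 kPa gel still grip matrix, and inflammation enlarges matrix adhesions, which may explain why softness leaves the monolayer increase intact. The mechanism is unproven, but your gel data cannot supply the tissue effect's sign or size.

Base the power calculation on a pilot of independent air-lifted cultures, which also tests a reversal that so far has limited support. Stain both phospho-Ser19 and diphosphorylated MLC. Take background-corrected epidermal means, express them as treated over untreated, and record layer intensities and border continuity. Confirm stimulation with IL-36γ induction and a parallel gel culture.

Add keratin 10, E-cadherin and β-catenin staining, including a 48-hour harvest for junctional protein loss. You will probably see disrupted junctions and nuclear YAP in both systems, so cite neither as evidence of increased myosin phosphorylation. Word the aim around phosphorylation, since these stains do not measure force.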